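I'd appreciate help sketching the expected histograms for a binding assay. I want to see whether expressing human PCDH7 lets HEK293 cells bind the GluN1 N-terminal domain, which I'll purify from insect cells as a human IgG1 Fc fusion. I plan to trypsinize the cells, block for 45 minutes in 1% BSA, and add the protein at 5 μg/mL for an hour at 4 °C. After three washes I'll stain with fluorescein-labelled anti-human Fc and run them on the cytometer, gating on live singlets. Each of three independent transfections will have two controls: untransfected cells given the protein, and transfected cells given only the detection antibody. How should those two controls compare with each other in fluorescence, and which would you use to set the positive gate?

Each control contains a different set of backgrounds. Transfected cells given only the detection antibody show autofluorescence, any increase caused by transfection, and direct sticking of that antibody. Untransfected cells given the fusion show autofluorescence and antibody sticking, plus any fusion protein retained without added PCDH7. HEK293 cells lack appreciable classical Fc receptors and surface immunoglobulin, and 5 μg/mL is only a few tens of nanomolar, so little should remain after blocking and three washes.

Neither control excludes the possibility that PCDH7-expressing cells capture the fusion through its Fc portion or through general stickiness. That would require PCDH7 or transfection to create binding strong enough to survive washing. PCDH7 is not a known Fc receptor, and the live gate removes the stickiest cells, so this is unlikely. An unrelated Fc fusion on transfected cells would confirm the specificity of a positive result, but the issue does not affect how these two controls compare.

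Trypsin matters more for the test sample. It can cleave cadherin-family ectodomains, especially when calcium is removed, and little surface protein will be replaced in the cold. Extensive cleavage could shrink or erase a true positive population, although it would leave both controls low. Gentle non-enzymatic detachment, followed by binding in calcium-containing buffer, avoids that uncertainty, and a negative result after trypsin would need a check of surface PCDH7.

The two controls should therefore be sketched as single, low-fluorescence peaks that largely overlap, with the untransfected cells given protein perhaps slightly to the right. Those untransfected cells should set the gate, at about their 99th to 99.5th percentile in each experiment, because they have received both staining reagents. The antibody-only control should then fall almost entirely below it. Real binding would appear as a right-hand shoulder or second population in transfected cells given the protein, with the non-expressing cells remaining in the background peak.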